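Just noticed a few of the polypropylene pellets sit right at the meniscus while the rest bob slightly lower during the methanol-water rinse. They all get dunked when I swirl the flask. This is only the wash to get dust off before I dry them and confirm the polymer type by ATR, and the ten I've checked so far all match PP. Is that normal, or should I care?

That's normal, and you can carry on. Polypropylene has a density of about 0.90 g/mL, and methanol-water mixtures run from 0.79 to 1.00, so the pellets can be close to neutrally buoyant. Tiny differences in shape, wetting or attached air are then enough to change where they sit, and surface tension holds some at the meniscus. Since they all go under when you swirl, they are all getting washed, and ten matching spectra give you no reason to suspect a mixed batch.

To finish the job, I'd do the following:

1. Swirl for a minute or two, then pour off the liquid through a metal sieve and rinse once with fresh solvent, so that floating dust doesn't settle back on the pellets.

2. Spread them in a glass dish under loose foil and dry them overnight in the hood, or for a few hours at about 40 °C once the methanol has evaporated.

3. Continue the ATR checks as planned, clamping the flattest face firmly against the crystal. If a rounded pellet gives a weak spectrum, slice it with a clean blade and measure the cut face.

A broad band near 3300 cm⁻¹ or an extra one near 1020 cm⁻¹ on a freshly washed pellet is usually leftover water or methanol, so dry it longer and rescan. If you use a more methanol-rich rinse another day, the whole lot may sink, which is also normal for PP.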